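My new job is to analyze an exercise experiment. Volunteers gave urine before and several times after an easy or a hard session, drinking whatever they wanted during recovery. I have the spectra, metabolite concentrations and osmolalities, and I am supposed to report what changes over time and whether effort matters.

Harder work probably meant more drinking. If osmolality falls fourfold, dividing by it turns an unchanging background signal into a fourfold "response." So before dividing, I need two answers for each metabolite. Is it still quantifiable in the weakest urine? I will check those fits and count readings below the quantification limit by session and time. Does it dilute with the urine? I want raw concentration against osmolality to show a log-log slope near one, checking within groups too. Failures stay out of my normalized table, and nondetects stay censored, since a substituted constant would produce the same illusion.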